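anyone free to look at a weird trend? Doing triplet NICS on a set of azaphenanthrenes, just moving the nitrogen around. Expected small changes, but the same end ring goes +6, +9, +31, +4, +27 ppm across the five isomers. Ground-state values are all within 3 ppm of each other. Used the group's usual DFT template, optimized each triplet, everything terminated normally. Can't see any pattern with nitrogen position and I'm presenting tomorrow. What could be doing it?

Most likely your optimizations have landed on different triplet states. The values fall into two groups, +4 to +9 and +27 to +31, which suggests two kinds of wavefunction. Azaphenanthrenes have several low triplets, including differently distributed ππ* states and an nπ* state, and normal termination doesn't mean you found the lowest.

Plot the five spin densities first, which takes minutes from the checkpoints. Spin in the plane on the nitrogen lone pair means nπ*. Otherwise, see whether the high pair carry more spin on that end ring while the others concentrate it around the central bond. Compare bond lengths too, and check that S² is near 2.

Then run stability tests (Stable=Opt in Gaussian). Restart each isomer from the other group's geometry with symmetry off and a small out-of-plane nudge, run frequencies, and redo NICS on the lowest minimum. These should fit into an evening. If both groups survive as the lowest states, the split may be real, with nitrogen tipping a close balance.

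If the spin densities all look alike, my next suspect is a small gap between T1 and T2, which can inflate the paratropic response. Run a few TDA triplets at each triplet geometry and see whether the high pair have the smallest gaps. Repeat one high and one low case with a second functional, such as CAM-B3LYP if the template uses B3LYP. If the values swing widely, don't interpret their size.

It's also worth five minutes to view the probes in the actual triplet outputs. Reorientation can leave them misplaced or make zz the wrong component, even when the ground-state jobs were fine. Rebuild them from each ring's own plane if so.

For tomorrow, show the spin densities beside the NICS values and label the state assignments as provisional. If these are B3LYP values, avoid calling the +4 to +9 rings antiaromatic unless UHF agrees, since B3LYP pushes triplet NICS too positive in small acenes and may do so here. If the reruns aren't finished, you can fairly say that the ground states are alike and the triplets form two groups whose origin you're testing.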